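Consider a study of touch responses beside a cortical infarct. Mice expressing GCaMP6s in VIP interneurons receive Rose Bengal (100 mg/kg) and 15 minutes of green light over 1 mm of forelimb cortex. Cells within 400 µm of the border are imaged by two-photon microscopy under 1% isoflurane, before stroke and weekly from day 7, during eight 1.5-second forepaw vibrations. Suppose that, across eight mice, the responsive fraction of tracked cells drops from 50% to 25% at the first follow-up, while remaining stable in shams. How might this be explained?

Let's follow one VIP cell just outside the lesion. During illumination, nearby vessels clot, and over minutes to hours it experiences reduced perfusion and spreading depolarisations. Over the next days, neighbours that excited it die, incoming axons are damaged, and tonic inhibition rises. By day 7 the dye has long cleared and any bleached GCaMP has been replaced, but its circuit remains altered.

Now we anaesthetise the mouse and move it to the microscope. Within minutes, our cell loses much of its arousal-related drive. Could that explain its silence? It experienced the same isoflurane at baseline, when half the cells responded, and shams stay stable. Anaesthesia alone therefore cannot explain the drop, although injured cortex could be more sensitive to it, so we shouldn't assume the same effect size awake.

Then the paw vibrates for 1.5 seconds, ample time for spikes to produce a GCaMP6s signal. Could our cell respond unseen beneath swollen, cloudy tissue? That would have to hide half the responders while leaving them identifiable. With acute oedema subsiding by day 7, this is less likely than a real loss, and we can check baseline brightness and noise in the existing images. Because we count tracked cells, their disappearance isn't the explanation either.

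Our likeliest reading is that surviving peri-infarct VIP interneurons have become less responsive to touch, because the stroke removed part of their excitatory input and dampened the surrounding network. Weaker responses then fall below our detection threshold. These data don't separate lost input from increased inhibition or reduced intrinsic excitability.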